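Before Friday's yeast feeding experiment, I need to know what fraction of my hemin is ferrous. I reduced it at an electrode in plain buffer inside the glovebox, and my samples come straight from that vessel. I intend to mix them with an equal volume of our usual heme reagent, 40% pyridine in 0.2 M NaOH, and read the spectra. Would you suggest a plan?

Go ahead as intended. That reagent inflates ferrous readings when it contacts yeast, probably by freeing reductants from inside them. Your samples contain only heme and buffer, so a preliminary 10% wash would serve no purpose.

Mix equal volumes of sample and deoxygenated, ferricyanide-free reagent, giving 20% pyridine. Seal the cuvette in the glovebox, since air quickly lowers the signal, and scan 500–600 nm. Add excess dithionite and scan again. Dividing the first baseline-corrected A557 by the second gives your ferrous fraction.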